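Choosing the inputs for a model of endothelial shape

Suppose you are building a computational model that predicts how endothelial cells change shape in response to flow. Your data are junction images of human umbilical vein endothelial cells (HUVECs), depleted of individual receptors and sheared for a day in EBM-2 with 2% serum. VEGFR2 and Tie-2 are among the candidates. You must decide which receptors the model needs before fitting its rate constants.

Before dropping a receptor, compare knockdown and control cells in both EBM-2 and M199, matching serum, shear and donor, and test the medium-by-knockdown interaction. VEGFR2 depletion impairs HUVEC alignment and elongation in M199, with or without growth supplements. It impairs neither in EBM-2 with 2% serum, although shear still phosphorylates the receptor. Your images alone could therefore wrongly exclude it. Use Tie-2, which both media require, as the positive control. Evidence for this unexplained difference is limited, so let your own comparison decide, and state which medium the model describes.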